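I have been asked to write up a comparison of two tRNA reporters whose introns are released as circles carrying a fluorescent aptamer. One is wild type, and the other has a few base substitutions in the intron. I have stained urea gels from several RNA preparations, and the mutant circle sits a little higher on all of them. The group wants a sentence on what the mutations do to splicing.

These RNAs are closed circles, which may stay partly folded in urea, so I cannot convert band height into length. Substitutions alone can slow a circle whose junction is unchanged. Shape and base modification are my leading guesses, though neither is proven. I will reverse transcribe both samples, amplify with divergent primers, sequence the junctions and align each to its own precursor, looking for gained exon bases or missing intron bases. Until then, my sentence will leave cleavage out: "The mutant circle migrates more slowly, and the cause is undetermined."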